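A microbiologist would naturally assume that a yeast which stays pale on tryptophan is bad at converting it to pigment. Yet a Malassezia strain can look weak on plain Tween agar and colour well on other bases, possibly because the plain agar has no added sulfur.

A water engineer might similarly reject sugar as a starter for filter bacteria after trying it in closed flasks. There, minerals run out. In running water sugar outperforms complete broth, probably because minerals keep arriving. Both workers supplied the main input and overlooked its accompaniments.

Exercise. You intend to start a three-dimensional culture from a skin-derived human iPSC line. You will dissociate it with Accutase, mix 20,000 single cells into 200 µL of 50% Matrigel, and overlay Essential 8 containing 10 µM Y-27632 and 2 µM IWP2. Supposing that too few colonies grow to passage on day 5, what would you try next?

Solution. The line is in the position of the pale strain or the rejected sugar, and Essential 8 is the agar or flask water. Discarding the line could mean losing a good one. The engineer's cure will not carry over, since renewing a medium cannot deliver something absent from its formula.

Here the candidate is albumin, which Essential 8 leaves out. Y-27632 alone can be too little for dispersed cells in gel, while the pair can perform about as well as 10% CloneR. Lipid delivery and protection from oxidation are possible explanations.

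Reseed with 1% serum albumin, 10 µM Y-27632 and 2 µM IWP2, removing albumin after a day. The benefit is not seen everywhere, so count triplicate 3,000-cell dishes against the old recipe and CloneR. If survival stays poor, try keeping the supplements for all five days.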